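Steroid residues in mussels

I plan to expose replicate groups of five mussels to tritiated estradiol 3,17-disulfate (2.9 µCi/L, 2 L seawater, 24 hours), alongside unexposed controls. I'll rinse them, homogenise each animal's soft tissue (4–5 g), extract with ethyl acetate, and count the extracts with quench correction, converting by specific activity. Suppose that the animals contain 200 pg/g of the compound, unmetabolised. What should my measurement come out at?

Ethyl acetate extracts neutral steroids such as free estradiol well, but estradiol disulfate carries two negative charges at tissue pH. It will stay almost entirely in the aqueous homogenate and pellet. Quench correction adjusts for counting efficiency and cannot account for label that was never extracted.

Your measurement should therefore come out far below 200 pg/g, probably a few percent of that at most, and possibly indistinguishable from the unexposed controls. This would falsely suggest that the mussels take up almost none.

Extract with methanol or aqueous ethanol instead, check recovery using tissue spiked with the labelled disulfate, and solubilise and count the residue to find anything left behind.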